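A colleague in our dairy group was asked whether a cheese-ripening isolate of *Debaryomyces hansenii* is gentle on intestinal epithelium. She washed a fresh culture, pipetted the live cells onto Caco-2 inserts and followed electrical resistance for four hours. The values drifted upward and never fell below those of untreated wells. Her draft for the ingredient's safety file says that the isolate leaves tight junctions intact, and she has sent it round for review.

Resistance readings reflect everything between the electrodes, which may include settled yeast. Live yeast tend to elevate them for about six hours, even while junctions open. This species may not have been checked, but the draft should say "junction status undetermined."

She should repeat the exposure with 1 mg/mL apical Lucifer Yellow, measuring basal fluorescence initially and hourly for at least seven hours. Dividing the treated increase by the untreated increase and multiplying by 100 gives relative flux. Values reliably above 100 mean leakage, which implicates junctions if a cell-death assay shows intact cells.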